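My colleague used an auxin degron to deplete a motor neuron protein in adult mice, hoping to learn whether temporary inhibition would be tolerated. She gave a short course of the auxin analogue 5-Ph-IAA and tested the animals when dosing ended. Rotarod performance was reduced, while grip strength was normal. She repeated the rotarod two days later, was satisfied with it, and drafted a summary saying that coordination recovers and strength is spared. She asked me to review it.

The claim about strength is not yet supported, because grip was measured only once, possibly before it had time to decline. Functions downstream of a protein can persist after its removal, each for its own interval, and depletion can continue well after the last dose. These mice could have been weakening on the day their rotarod scores recovered.

I recommend first charting both measures during sustained dosing in mice of the same age, to learn when each begins to fall. She should then measure the protein in motor neurons during and after her short course. If the full span of depletion is longer than the lag for grip, late weakness is a real possibility. In the repeat, both tests belong at every visit, alongside matched vehicle controls: at the end of dosing, one and two days later, and onwards while protein remains low.

The basis for this concern is limited and comes from worms, so the timescale in mice has to be measured. Should weakness emerge before the protein is fully restored, that alone would not establish lasting injury.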